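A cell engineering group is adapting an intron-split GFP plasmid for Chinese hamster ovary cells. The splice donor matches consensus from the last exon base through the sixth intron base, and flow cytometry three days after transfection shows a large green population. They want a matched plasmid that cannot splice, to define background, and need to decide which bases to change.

Most people would change one of the first two intron bases, since that cripples natural genes. Following the signal from plasmid to gate shows why this falls short.

Fluorescence is roughly proportional to plasmid copies multiplied by output per copy and the fraction spliced productively. A cell counts as positive whenever that product clears a threshold. Transfection makes copy number large, so imperfect splicing can suffice. Consensus flanks probably preserve enough U1 pairing to supply that splicing despite one donor mismatch. A single mutant should therefore leave a substantial green population, possibly approaching the parent's.

Darkness requires pushing the spliced fraction much lower, which takes two hits. Change both donor bases, or combine one donor change with an altered flank, meaning the last exon base or intron positions three to six. For this control, change both donor bases.

The rule comes from one intron in human and mouse cells, so check it in hamster cells. Transfect the parent and the single and double mutants with a marker, gate identically, and record percent positive and intensity. Keep a mutant that sits at background.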